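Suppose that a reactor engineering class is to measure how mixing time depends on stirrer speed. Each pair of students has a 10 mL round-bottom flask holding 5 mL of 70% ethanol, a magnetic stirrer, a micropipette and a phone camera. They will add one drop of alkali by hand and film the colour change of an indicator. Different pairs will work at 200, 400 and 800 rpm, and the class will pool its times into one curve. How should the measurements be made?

A curve pooled straight from these readings could credit the stirrer with differences that come from where each student holds the pipette. At 400–800 rpm in this flask, a drop that falls 3.5 cm mixes roughly five to eight times faster than one delivered at the surface. Doubling the speed from 400 to 800 rpm gives only about three- to fivefold. A pair holding the pipette high at 400 rpm can therefore beat a pair holding it low at 800 rpm.

No single correction factor will repair the curve. At 200 rpm, the 3.5 cm fall brings no gain, and a 1.75 cm fall nearly doubles the time. Height and speed must be set together, as follows.

1. Add methyl red and thymol blue to the 5 mL of 70% ethanol, and acidify with 2.5 µL of 0.5 M HCl.
2. Clamp the pipette with its tip either at the liquid surface or 3.5 cm above it. Measure from the liquid, and use the same kind of tip and stir bar at every bench.
3. Set the speed and let the bar complete at least ten revolutions.
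4. Start filming at 240 frames per second. Add 10.5 µL of 0.15 M NaOH, and record until the red liquid is a steady yellow.
5. Choose a fixed region of the image. For each frame, calculate the standard deviation of the normalised green intensity within it.
6. Average that quantity over the last ten frames to obtain the fully mixed value. The mixing time runs from the drop's entry until the standard deviation has completed 95% of its approach to this value.
7. Make four additions at each height for every speed, using fresh acidified solution each time.

Pool only readings that share both settings. The class should plot two curves of mean mixing time against speed, one for each height, and show the scatter at every point.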